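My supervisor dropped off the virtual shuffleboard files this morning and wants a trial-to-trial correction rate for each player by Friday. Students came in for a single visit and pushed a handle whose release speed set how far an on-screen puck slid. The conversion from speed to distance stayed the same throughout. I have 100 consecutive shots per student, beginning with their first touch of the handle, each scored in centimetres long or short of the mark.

The record begins at the first touch of the handle, when nobody could know how speed became distance. Those opening shots mostly show people acquiring that relationship. Being large and mostly in one direction, their errors would drag down a rate fitted to the full session, making it depend on each player's initial guess.

So I'll locate the settled stretch player by player. Starting with shots 91–100, I'll compute a bisquare robust mean error and its interval width, 2·t(0.975, n−1)·SE, for n shots. Then I'll try 90–100, 89–100 and so on down to 1–100. The tightest interval picks my window. Only there will I robustly fit e[t+1] − e[t] = b0 + b1·e[t], giving my supervisor −b1, its confidence interval and the shot range.

This selection rule rests largely on simulation, so I want to see a level plot near zero, a window that isn't tiny, and little change when I trim its start. I'll also shuffle the retained errors for a baseline, because uncorrected independent noise already scores about one.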